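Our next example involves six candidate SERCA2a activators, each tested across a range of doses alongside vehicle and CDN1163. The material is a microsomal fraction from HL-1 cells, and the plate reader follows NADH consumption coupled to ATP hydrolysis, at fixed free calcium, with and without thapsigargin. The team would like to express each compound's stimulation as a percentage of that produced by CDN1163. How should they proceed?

You may recall that CDN1163 makes a poor yardstick for caffeine responses in intact HL-1 cells, where it slows cytosolic calcium clearance and may inflate the peak. But look at what is in these wells. We are measuring ATP turnover in microsomes, so there is no cytosol to clear, and ordinary normalization is fine. Subtract the matching thapsigargin rate from each rate. Then calculate 100 × (candidate − vehicle) / (CDN1163 − vehicle), using a stated reference concentration, and fit your dose–response curves as usual.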